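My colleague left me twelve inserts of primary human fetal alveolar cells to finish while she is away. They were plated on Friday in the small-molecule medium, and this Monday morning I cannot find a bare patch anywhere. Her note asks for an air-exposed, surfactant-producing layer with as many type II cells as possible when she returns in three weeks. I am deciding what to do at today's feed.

I will refill both sides today. The sheet has closed, but its HTII-280+ type II cells are only starting to accumulate, and I would end up with fewer by exposing it now. I will keep feeding every two to three days and uncover the surface on day 14. That leaves ten days of air for junctions and surfactant production to mature before she returns on day 24. Those dates are only lightly tested, so I will stain spares on days 7, 11, and 14 to see whether HTII-280+ numbers are leveling off.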